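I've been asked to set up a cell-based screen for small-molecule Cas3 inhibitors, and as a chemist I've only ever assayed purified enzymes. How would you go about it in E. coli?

I'd build a strain in which inhibiting Cas3 rescues growth, because ordinary toxic compounds then fail to score. Express Cascade (the RNA-guided complex that recruits Cas3), a guide and tightly inducible Cas3, and target a low-copy plasmid carrying kanamycin resistance. Active Cas3 destroys the plasmid, while an inhibitor preserves resistance. Put the target, with a functional PAM recognition motif, away from the marker and origin, since Cascade binding alone can block transcription.

Use an efflux-deficient tolC strain to improve compound accumulation, with its native cas3 deleted. An arabinose promoter works well because glucose keeps it repressed beforehand. Dilute a fresh culture into glucose-free medium at an OD600 of about 0.01, and dispense 50 µl per well in 384-well plates. Add compounds at 10 to 20 µM, keeping DMSO at or below 1%, and induce 30 minutes later. Allow two to four hours at 37 °C without kanamycin, then add it at 25 to 50 µg/ml and read OD600 after overnight growth. Maintain selection for the Cas plasmids throughout.

Put DMSO-only wells and a catalytically dead Cas3 strain on every plate to define zero and full inhibition. If your system is type I-F1, Cascade alone may partly interfere with the plasmid, which a Cas3 inhibitor won't reverse, so first check that cells with Cascade and guide but no Cas3 grow well in kanamycin. Titrate the inducer to the lowest level giving reliable clearance, since excess Cas3 hides partial inhibitors, and aim for a Z′ above 0.5 in a pilot. Unlike enzymes, cells mutate, and escapers will produce occasional false hits, so start each run from a validated frozen aliquot and retest in triplicate with dose responses.

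Counterscreen against GFP driven by the same promoter to remove induction blockers, and use a Cascade-only repression reporter to identify compounds acting on target binding. Then confirm the survivors in purified Cas3 nuclease and ATPase assays.

A fluorescent target plasmid is a good alternative if you want graded kinetics, though fluorescent compounds interfere. Targeting the chromosome gives a simpler survival assay but selects strongly for escapers. If permeability limits your hits, screen the purified enzyme first and use the cells for validation.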